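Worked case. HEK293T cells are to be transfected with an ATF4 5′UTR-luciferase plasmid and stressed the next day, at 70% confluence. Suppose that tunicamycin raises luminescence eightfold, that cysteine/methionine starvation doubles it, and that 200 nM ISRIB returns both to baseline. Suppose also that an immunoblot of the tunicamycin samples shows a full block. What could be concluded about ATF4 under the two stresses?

Begin by separating what would be observed from what would be inferred. One condition has both a direct and an indirect measurement. The other has only the indirect one, over a much narrower span. A narrow span makes partial and complete effects hard to distinguish, and a match obtained elsewhere gives no assurance that the measurements still move together.

In this example, tunicamycin lifts the signal by seven baseline units and starvation by one. A surviving fifth of the response would be 1.4 units in the first case and an easily missed 0.2 in the second. Such compression is probably part of the trouble, although limited luciferase synthesis and ATF4's own transcription and turnover may contribute. Declaring the two stresses equally sensitive would overrate the drug.

A full block can thus be claimed for tunicamycin alone. In cells lacking cysteine and methionine, ISRIB can eliminate reporter induction while merely lessening the rise in ATF4 protein. The size of the remainder must be measured. Repeat each stress and the unstressed control with and without ISRIB, collecting both readouts simultaneously. With S as the stressed signal, I as stressed plus inhibitor and U as unstressed, compute (S − I)/(S − U) once for light and once for band intensity. Report both, and quote the second as the inhibition of ATF4.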